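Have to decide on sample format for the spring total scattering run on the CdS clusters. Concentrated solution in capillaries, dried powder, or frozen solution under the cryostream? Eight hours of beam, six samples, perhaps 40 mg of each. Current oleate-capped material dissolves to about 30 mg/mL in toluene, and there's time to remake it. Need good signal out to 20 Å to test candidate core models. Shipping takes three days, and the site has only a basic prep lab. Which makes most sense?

I'd take dried powder, remade with phenylacetate ligands, as the main format, with solution checks on one or two samples. At 30 mg/mL, much of it oleate, you have only about 1 to 2 percent CdS by weight. That can give the first few peaks, but the weak correlations near 20 Å would be hard to separate from toluene in about an hour per sample. I'd skip freezing, which adds no signal and risks solvent crystallization, aggregation and icing.

Purification can turn some oleate-capped clusters into ordinary quantum dots, biasing your fits toward larger cores. Phenylacetate tends to survive better, though this varies between labs, so rehearse now with both. Make the cadmium precursor with phenylacetic acid and adjust the recipe as needed. Matching absorption peaks suggest, but don't prove, the same core.

Wash once or twice with a dry, aprotic antisolvent, dry without heat, and leave a sealed portion at shipping temperature for a week. It should redissolve completely, with the original absorption peak and no red tail. Oleate powder that passes is fine too. Remove excess cadmium carboxylate, which contributes its own Cd correlations.

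Pack at home in 1 mm Kapton or thin glass capillaries, allowing roughly 10 mg each, and use glass if moisture matters. Make duplicates and ship them sealed and dark. Control temperature through to measurement, since even powders can switch from the 322 nm isomer to the 311 nm one at 15 °C, and back at 50 °C. Keep some material for absorption checks before and after scattering. The remainder can make solutions on site, at about 3 mg per 100 µL if solubility allows.

Aim for a usable Qmax of 20 to 25 Å⁻¹. Budget an hour for setup and a calibrant, three hours for the powders, empty capillary and a matching cadmium carboxylate reference, and three for solutions and an equally well counted toluene blank. That leaves an hour spare. Collect short frames and compare the first and last for beam damage, then reduce the first dataset immediately to check the signal at 20 Å. Sharp correlations beyond that suggest dots.

If both powders fail the rehearsal, try a paste that is never fully dried. Solution becomes the better choice if that fails too, ideally remade to reach 100 mg/mL or more, and with fewer samples if it stays dilute.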